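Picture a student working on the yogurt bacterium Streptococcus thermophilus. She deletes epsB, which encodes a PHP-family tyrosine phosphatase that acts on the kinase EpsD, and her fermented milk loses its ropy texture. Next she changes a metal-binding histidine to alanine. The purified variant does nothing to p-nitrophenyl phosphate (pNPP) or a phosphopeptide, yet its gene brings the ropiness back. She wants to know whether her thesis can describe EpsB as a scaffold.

Before you answer, ask what EpsB works on in the cell. It works on EpsD, and she has never measured that reaction. A histidine mutant can fail on every artificial substrate and still strip its partner kinase about as completely as wild type in an endpoint assay. Perhaps protein contacts help the damaged site, or perhaps a slow enzyme has time to finish. The evidence is too thin to say how often this happens, so she must check.

She should also change the catalytic arginine in motif III to alanine, then incubate each variant with autophosphorylated EpsD for two hours at pH 8 with manganese, alongside wild-type, no-enzyme, and EDTA controls. She blots for phosphotyrosine and total kinase and divides that ratio by the no-enzyme ratio. Only a variant that leaves the value near one counts as inactive.

Then she complements with that variant, confirming its abundance and folding. If the milk stays thin, catalysis is probably required. If it turns ropy while EpsD stays hyperphosphorylated, she has support for her scaffold.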